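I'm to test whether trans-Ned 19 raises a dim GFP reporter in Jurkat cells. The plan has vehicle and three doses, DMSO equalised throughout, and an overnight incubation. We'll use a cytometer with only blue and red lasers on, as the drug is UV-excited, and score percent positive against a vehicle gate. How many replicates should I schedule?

The obvious worry is solvent stress, but every well gets the same DMSO. What bothers me more is that I'm adding something fluorescent and judging brightness against cells that lack it. A detector pools all the light in its band, so whatever the control is missing gets credited to the target. Plant microscopists meet this when a chloroplast's own glow makes a green rim that passes for tagged protein, although chlorophyll emits mainly red.

My green rim would be drug-loaded negative cells creeping over the gate. They would do so in every replicate, so more repeats would only make me surer of a false induction.

Trans-Ned 19 can show in the GFP channel even without UV excitation. The evidence is thin, and for Jurkats it's only a suspicion, so a pilot comes first. I'll give GFP-negative parental cells vehicle and all three doses, with matching incubation, washes and settings, and see whether they shift. Each dose's cutoff goes at the 99.5th percentile of its own negatives. Then I'll choose the replicate number from the effect and variation that remain under those gates.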